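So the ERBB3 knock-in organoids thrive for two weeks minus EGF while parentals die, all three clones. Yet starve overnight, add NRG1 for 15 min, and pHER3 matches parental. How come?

My best bet is that the mutant signals with little or no ligand, and a saturating NRG1 pulse hides that by driving both genotypes to the same ceiling. Three concordant clones make the growth phenotype convincing. In order of likelihood:

1. The difference is in basal activity. Compare unstimulated lysates, immunoprecipitating HER3 if the signal is faint.
2. The mutant responds to less ligand. Try 0, 0.1, 1, 10 and 100 ng/mL NRG1 for 15 minutes.
3. Signalling lasts longer. Pulse, wash out, and harvest at 1, 4 and 24 hours.

The quickest test is to copy the growth conditions. Withdraw EGF for 24 to 48 hours, add no NRG1, and harvest while the parentals are still healthy. Blot pHER3 Y1289, pAKT S473 and pERK with their totals, including one stimulated lane as a control. Use growth factor reduced matrix and harvest quickly on ice with phosphatase inhibitors, since basal phosphorylation is easily lost during matrix removal. Add later harvests if the parentals stay healthy long enough. Activating ERBB4 variants can need days of deprivation to separate from wild type, though whether that holds for ERBB3 is uncertain.

If those blots are also flat, repeat the EGF-free growth assay with pertuzumab, cetuximab or an NRG1-neutralising antibody to test dependence on HER2, EGFR or autocrine ligand. A signalling increase too small to blot can still sustain two weeks of growth.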